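Why might two genuine partners ignore each other in an assay?

Some nanobodies, which are small antibody fragments, bind a receptor on cells only while a particular drug occupies it. Possibly they were selected to touch both receptor and drug. Staining without the drug misses them.

The protein Bcl-xL inhibits a calcium-release channel, but can lose this ability when its membrane anchor is removed for purification. It remains folded, so the anchor possibly positions it or supplies a contact.

In both cases, an omission that seemed harmless takes away something the interaction needs.

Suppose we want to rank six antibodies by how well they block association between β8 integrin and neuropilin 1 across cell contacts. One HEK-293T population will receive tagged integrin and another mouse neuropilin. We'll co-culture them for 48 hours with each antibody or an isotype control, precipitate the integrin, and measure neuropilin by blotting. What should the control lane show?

This assay also reduces the system to two named participants, and so risks losing whatever supports them.

| Case | Tested | Omitted |
|---|---|---|
| Nanobody | Empty receptor | Drug |
| Bcl-xL | Shortened protein | Anchor |
| Co-culture | Integrin-only cell | Neuropilin beside the integrin |

Expect a blank control lane, leaving no signal for any antibody to block. Analogy alone cannot tell you this. It rests on qualitative evidence that β8 captures neuropilin from neighbours only when its own cell also receives neuropilin.

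Unlike a drug or an anchor, the missing helper is the very protein you measure, so you must tell the two supplies apart. Give the bait cells integrin plus human neuropilin, keep mouse neuropilin in the neighbours, and blot with a mouse-specific antibody. First establish that mouse signal exceeds empty-vector-neighbour and combined-lysate controls, with a clean no-bait lane. Then rank the blockers by mouse neuropilin per unit of recovered integrin.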